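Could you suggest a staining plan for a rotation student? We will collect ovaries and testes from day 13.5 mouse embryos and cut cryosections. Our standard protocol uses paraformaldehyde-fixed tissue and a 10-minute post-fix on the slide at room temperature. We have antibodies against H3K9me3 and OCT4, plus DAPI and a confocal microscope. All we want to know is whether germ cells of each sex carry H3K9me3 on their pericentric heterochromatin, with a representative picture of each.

Your standard protocol will answer this.

There is a case in which it would mislead you. At day 11.5, routinely fixed mouse germ cells seem to lose pericentric H3K9me3 and H4K20me3 while their somatic neighbours stain normally, although both marks are only reduced. That calls for a comparison with sections post-fixed for 30 minutes at 37 °C, and for nuclear spreads. You are working at day 13.5, however, when routine fixation shows H3K9me3 again, and you are asking only whether it is there.

Have the student proceed as follows.

1. Dissect the gonads, record the sex of each embryo, and fix the tissue in paraformaldehyde as you normally do.
2. Cryoprotect, freeze and section it. Stay with cryosections, since paraffin is reportedly unreliable for this mark.
3. Wash off the embedding medium and give the slides their usual 10 minutes of post-fixation at room temperature.
4. Permeabilise, block and stain for H3K9me3 and OCT4, followed by secondary antibodies and DAPI. Include a section without primary antibodies to show the background.
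5. Collect confocal images from several embryos of each sex, with settings that avoid saturation.
6. Identify germ cells by OCT4, find their DAPI-dense regions, and check whether H3K9me3 is concentrated there. Choose pictures that are typical of what you see.

The answer would change if you added H4K20me3 or HP1β. At this same age, routine fixation misses H4K20me3 in some germ cells and largely misses pericentric HP1β, so those targets need the longer, warmer treatment.

For H3K9me3 alone, you need no additional preparation. Run the routine cryosections, and report the mark as present where it coincides with the DAPI-dense regions of germ cells.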